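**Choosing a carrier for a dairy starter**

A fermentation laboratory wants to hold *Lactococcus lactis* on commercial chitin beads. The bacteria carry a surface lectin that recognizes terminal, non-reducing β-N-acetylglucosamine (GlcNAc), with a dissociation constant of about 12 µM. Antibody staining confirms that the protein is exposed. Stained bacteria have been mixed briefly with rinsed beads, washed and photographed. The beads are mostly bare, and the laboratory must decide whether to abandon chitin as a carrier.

A bacterium remains on a washed bead when several weak bonds hold it at once. This lectin can form only one bond per chitin chain, at a tip that may be buried in crystalline material. Rinsing creates no new tips, so bare beads do not yet disqualify the carrier.

Repeat the test after partially digesting the beads with chitinase, whose internal cuts make new non-reducing ends.

1. Rinse the beads and set some aside untreated.
2. Expose the remainder to mixed endo- and exochitinases. As an unvalidated starting point, use 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes.
3. Wash well, since released sugars compete for the lectin.
4. Count adhesion of displaying and non-displaying bacteria on untreated and digested beads.
5. Adopt the gentlest digestion that distinguishes the strains and preserves the beads.

Heavy coating should require both lectin and digestion. The support for this comes from yeast with one lectin and one bead source, so let the untreated comparison confirm it here. Retention throughout a fermentation needs its own test.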